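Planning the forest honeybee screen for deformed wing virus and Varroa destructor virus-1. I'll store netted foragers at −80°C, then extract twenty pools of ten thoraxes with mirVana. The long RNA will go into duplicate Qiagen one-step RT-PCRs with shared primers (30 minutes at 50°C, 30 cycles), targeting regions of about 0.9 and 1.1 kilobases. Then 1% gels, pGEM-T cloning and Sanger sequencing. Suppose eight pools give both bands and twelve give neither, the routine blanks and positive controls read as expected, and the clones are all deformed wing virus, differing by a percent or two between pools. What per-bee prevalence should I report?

The usual pooled-testing calculation grew out of screening blood, and it assumes that one positive individual remains detectable after mixing and that pool members are independent. The RT-PCR also needs reasonably clean, intact RNA. Frozen thoraxes should supply that, since they exclude the inhibitory eye pigments and most gut contents, and mirVana's long fraction retains viral genomes.

Dilution is the first concern, because apparently healthy foragers can carry very little virus. Pooling ten costs about 3.3 cycles, so a thirty-cycle assay will miss some faint infections. However, if many pools sat near the detection limit, you would expect some to give only one band. Your consistent both-or-neither results argue against that, although they cannot exclude much weaker or gut-restricted infections.

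Independence matters too, since nestmates netted together may share infection. If positives cluster within pools, the calculation will underestimate prevalence. Foragers on flowers usually come from several colonies, and assigning bees to pools at random largely removes the problem.

With 12 of 20 pools negative, the estimate is 1 − (12/20)^(1/10), or 5.0%. I would report about 5% of sampled foragers with deformed wing virus detectable in the thorax by this assay, with an exact 95% interval of roughly 2–10%. Give the eight positive pools out of twenty alongside it. The sequence differences between pools support separate infections rather than a common contaminant. Report Varroa destructor virus-1 as not detected among the clones, since a minority variant could escape cloning.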